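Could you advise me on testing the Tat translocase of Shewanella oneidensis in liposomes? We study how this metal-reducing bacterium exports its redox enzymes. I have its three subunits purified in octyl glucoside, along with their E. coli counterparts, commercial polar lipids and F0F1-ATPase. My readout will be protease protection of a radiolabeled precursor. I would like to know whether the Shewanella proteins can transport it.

Add purified E. coli MPIase to your vesicles, and establish the E. coli system as a positive control first. Without this glycolipid, which seems to recruit precursors, even E. coli TatABC is essentially inactive in energized phospholipid vesicles. An unsupplemented blank would tell you little about Shewanella.

Keep your detergent, and remove it with Bio-Beads to incorporate each translocase alongside F0F1. Make separate liposomes carrying 25% MPIase and 25% dioleoylglycerol relative to phospholipid. Add one part to four parts proteoliposomes, by phospholipid, for about 5% of each. After three rounds of freezing, thawing and sonication, extrude at 0.4 µm.

Incubate with precursor, 1 mM each of ATP and MgSO4, and an ATP-regenerating system, then digest with proteinase K. Divide surviving substrate by input, adjusting for loading and including the full-length band, since processing may be absent. Confirm that a protonophore, a twin-lysine signal or detergent during digestion abolishes protection.

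The requirement comes from one laboratory's E. coli work and is untested in your organism. Compare donors with and without MPIase, holding dioleoylglycerol constant, to see whether it applies.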